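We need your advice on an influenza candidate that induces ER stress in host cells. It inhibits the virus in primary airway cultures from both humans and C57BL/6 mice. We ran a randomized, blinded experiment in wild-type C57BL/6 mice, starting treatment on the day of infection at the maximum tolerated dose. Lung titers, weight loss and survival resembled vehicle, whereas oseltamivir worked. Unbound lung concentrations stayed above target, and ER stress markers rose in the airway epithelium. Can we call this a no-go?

Check that the confidence interval for your primary endpoint excludes the smallest benefit worth pursuing, and if it does, stop the program. Precision is the main remaining question, because the model gave your candidate a fair test.

A host-directed antiviral can fail misleadingly in mice that lack interferon receptors, since even an ER stress mechanism may rely on interferon signaling. That situation calls for comparing the drug in primary cells from the deficient strain and from normal mice before deciding. Your animals were wild-type C57BL/6, with those receptors intact. There is no deficient strain to compare, and the usual interpretation applies.

I would close the work out in this order.

1. Estimate the antiviral effect as mean log10 lung titer with vehicle minus mean log10 lung titer with treatment. Use the planned sampling day, and set its 95% confidence interval against your prespecified threshold.
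2. Analyze survival with a log-rank test and weight with a method that accounts for repeated measurements. A slightly earlier median death is not, by itself, evidence of harm.
3. Present the oseltamivir arm alongside these results. It shows that the experiment could detect a working treatment.
4. Attach the lung concentrations and stress markers. They show that the compound arrived and engaged its pathway in the relevant tissue. Its activity in mouse airway cultures also argues against a simple species mismatch.
5. Make the decision. If a worthwhile benefit is excluded, record a lack of efficacy at adequate exposure. If the interval is too wide to say, describe the result as imprecise and weigh the cost of one properly powered repeat.

You have no room to increase the dose, and treatment already began earlier than it would in most patients. With a reasonably narrow interval, a no-go is well supported.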